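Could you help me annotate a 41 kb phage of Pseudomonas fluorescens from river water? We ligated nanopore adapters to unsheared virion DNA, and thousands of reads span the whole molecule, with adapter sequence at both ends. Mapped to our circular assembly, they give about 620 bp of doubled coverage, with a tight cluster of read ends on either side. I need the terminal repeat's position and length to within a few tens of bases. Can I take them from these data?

The standard approach takes read-edge peaks beside coverage steps as the termini, and its weakness is that both move inward if terminal DNA is lost from the library. In Ion Torrent fragment libraries, that can leave an end roughly 75 bp short. Your molecules, however, were never fragmented, and you have read them from adapter to adapter. Their edges are the ends of the packaged DNA, so the standard approach is suitable.

1. Confirm that reads run across the join between the contig ends. The assembler's cut is arbitrary. If it falls in or near the doubled region, rotate the sequence and map again, keeping split alignments so that both repeat copies are counted.

2. For each position, divide the average depth in the next 100 bp by the average in the previous 100 bp. Locate a local maximum above 1.8 and a subsequent minimum below 1/1.8. At both, require one window to exceed 1.8 times the genome-wide average.

3. Tally the outer ends of the adapter-trimmed reads, ignoring alignment breaks at the contig join. Take the strongest peak near each coverage boundary as that terminus. Inspect both strands, since nanopore basecalling and trimming can blur the last few bases of a read.

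4. Calculate the repeat length as the right coordinate minus the left coordinate plus one.

5. Write out the linear genome, beginning at the left repeat boundary, continuing through the unique sequence and finishing with a second copy of the repeat. The full-length reads should align to it in one piece, without a consistent overhang.

Report a direct terminal repeat of about 620 bp, substituting your calculated value, and state that the ends came from reads of intact molecules. At the precision you need, there is no reason to add a 75 bp caveat or wait for run-off Sanger sequencing.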